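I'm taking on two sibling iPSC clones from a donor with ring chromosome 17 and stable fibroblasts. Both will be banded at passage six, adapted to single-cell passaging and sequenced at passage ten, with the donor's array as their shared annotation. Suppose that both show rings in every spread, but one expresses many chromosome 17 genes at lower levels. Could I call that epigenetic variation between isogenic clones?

The word "isogenic" would rest on common ancestry and a similar outline under the microscope. Neither guarantees the contents of a chromosome that can be remodelled whenever it is copied. Rings are prone to this, probably because crossovers between sister copies produce linked circles that snap at mitosis, and each clone has its own history of such accidents.

My lower-expressing clone could have lost much of its ring, or its sibling could have duplicated segments. Banding resolves ring contents poorly, and mine would be four passages old. I might credit epigenetics with a plain difference in gene number.

Before making that claim, I must measure copy number in both clones at passage ten. Stable fibroblasts and uniform spreads don't exclude large changes, and one clone cannot vouch for the other. I'll extract DNA and RNA from the same pellets, run copy-number arrays with SNP probes, and compare each with the donor, including heterozygosity and the other chromosomes. Then I'll plot expression against C = 2 × 2^L, where L is the segment's log2 ratio. Only differences that remain where copy number and alleles match will go forward as epigenetic candidates.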